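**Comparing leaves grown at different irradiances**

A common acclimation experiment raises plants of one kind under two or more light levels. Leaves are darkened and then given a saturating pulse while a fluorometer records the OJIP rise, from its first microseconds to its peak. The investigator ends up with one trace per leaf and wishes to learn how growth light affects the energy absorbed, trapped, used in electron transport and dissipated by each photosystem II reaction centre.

The conventional JIP-test treats photosystems as independent. When closed centres pass excitation to open ones, the early rise flattens and all four fluxes are underestimated. Because growth light alters this connectivity, ratios between treatments can shift by something like a quarter, enough to create or reverse a difference.

Read each trace at 50, 100 and 300 µs, at 2 ms (FJ) and at its peak (Fm). Keeping F50 as the origin, obtain the conventional values:

- VJ = (FJ − F50)/(Fm − F50)
- TR/RC = 4(F300 − F50)/(FJ − F50)
- ABS/RC = (TR/RC)/(1 − F50/Fm)
- ET/RC = (TR/RC)(1 − VJ)
- DI/RC = ABS/RC − TR/RC

Next, estimate the curvature C from the observed early rise, W, and that expected without connectivity, WE:

- W = (F100 − F50)/(FJ − F50)
- WE = 1 − [(FJ − F300)/(FJ − F50)]^(1/5)
- C = (WE − W)/[VJ × W × (1 − WE)]

**Multiply all four fluxes by that trace's own 1 + C**, and test treatments with and without correction. Compare connectivity, p = C/(C + VJ), as well. Inspect negative or extreme values, since C is sensitive to early noise.

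Evidence for the correction is narrow, and the cause of curvature is debated. Report any changed conclusion as model-dependent, and see which version agrees with chlorophyll content and CO₂ gain per absorbed photon.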